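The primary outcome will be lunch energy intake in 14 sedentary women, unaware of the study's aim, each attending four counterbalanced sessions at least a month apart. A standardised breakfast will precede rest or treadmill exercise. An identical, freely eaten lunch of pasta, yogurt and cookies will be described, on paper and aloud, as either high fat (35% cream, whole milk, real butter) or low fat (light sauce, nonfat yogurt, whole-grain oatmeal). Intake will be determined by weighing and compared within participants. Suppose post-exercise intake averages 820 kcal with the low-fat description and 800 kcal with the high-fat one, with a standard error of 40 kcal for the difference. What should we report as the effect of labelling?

Let's begin with what the scales respond to, which is the mass of each food eaten. Because the lunches are identical, we convert those masses using the same true energy densities under both descriptions. A difference in calculated energy therefore reflects a difference in eating.

What else could produce or hide it? Appetite varies from day to day, and exercise can alter it, but both sessions in this comparison follow exercise and a standardised breakfast. Counterbalancing handles order, and the remaining variation is represented in our standard error. If the label did nothing, we would see a difference of 20 kcal or more in either direction roughly six times in ten.

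Could the women have ignored or disbelieved the descriptions? They receive them both on paper and aloud, do not know the aim, and taste the meals at least a month apart. Widespread failure to notice the wording or detection of the trick therefore seems unlikely. Some disbelief would matter if we were estimating the effect of believing that food is low in fat, but it is part of the effect of presenting these descriptions.

Now we can size the uncertainty. The difference is 820 minus 800, or 20 kcal. With 13 degrees of freedom, we multiply the 40 kcal standard error by 2.16, giving a margin of about 86 kcal.

We should report that post-exercise intake was 20 kcal higher with the low-fat description, about 2.5%, with a 95% confidence interval from roughly 66 kcal lower to 106 kcal higher (p about 0.63). We detected no labelling effect after exercise. The data argue against an increase much above 100 kcal at this meal, while remaining compatible with no effect or a modest one in either direction.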